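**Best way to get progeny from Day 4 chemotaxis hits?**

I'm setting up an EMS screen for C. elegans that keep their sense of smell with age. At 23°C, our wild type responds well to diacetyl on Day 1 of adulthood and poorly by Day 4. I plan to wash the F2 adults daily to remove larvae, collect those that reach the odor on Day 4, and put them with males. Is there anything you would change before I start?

Keep the males, since self-sperm are mostly gone by Day 4, and add one day of FUdR at the start of adulthood. People leave it out because it blocks DNA synthesis and they expect permanent sterility. Yet a short exposure followed by withdrawal can yield more offspring from old hermaphrodites than mating alone.

1. Bleach the gravid F1 and grow the eggs on ordinary seeded NGM.
2. Start 25 µM FUdR 48 hours after bleaching.
3. At 72 hours, wash the worms onto seeded, drug-free plates. Don't leave them on the drug as you would in a lifespan assay.
4. At 144 hours, select for 30 minutes with 0.01% diacetyl and no sodium azide.
5. Mate the pooled responders with unmutagenized Day 1 males, then repeat the pulse and selection on their F2.

This rests on little evidence, and the mechanism is unknown. Try wild type with and without the pulse, each with and without males. Viable offspring per mother and the fraction that breed will tell you how many responders to collect.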